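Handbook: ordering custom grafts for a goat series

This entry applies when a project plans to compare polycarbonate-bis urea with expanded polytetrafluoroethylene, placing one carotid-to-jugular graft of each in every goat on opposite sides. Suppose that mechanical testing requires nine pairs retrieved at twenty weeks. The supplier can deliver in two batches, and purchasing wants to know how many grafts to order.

1. Order only enough for the first few goats initially. Nine implanted pairs may not yield nine, because some bilaterally grafted goats develop narrowing of both jugulars and brain swelling within about four weeks, forcing euthanasia. Outcomes differ among laboratories, so measure your own losses.
2. Agree on humane endpoints, scan both jugulars before surgery and weekly, and observe neurological behavior daily. Two narrowed veins or any sign, such as head pressing, needs urgent veterinary review, since good graft flow doesn't exclude brain injury.
3. Examine the brain, veins and junctions after early deaths to identify the cause, and include those grafts when reporting how many stayed open.
4. If narrowing of both veins or signs occur, first try one randomized graft per goat, sparing the opposite jugular. Plan for twice the goats and continued monitoring, as protection has yet to be shown.
5. If pairing is unavoidable, or the first goats stay healthy with good drainage well beyond four weeks, calculate 9/(1 − p), where p is your loss fraction. Round up, subtract the pairs already bought, and order the remainder.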